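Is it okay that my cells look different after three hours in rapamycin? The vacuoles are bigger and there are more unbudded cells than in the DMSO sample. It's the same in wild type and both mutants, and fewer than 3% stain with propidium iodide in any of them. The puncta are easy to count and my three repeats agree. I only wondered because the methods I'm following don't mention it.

Yes, that is just how yeast should look after three hours in rapamycin, and you can carry on as you are. Inhibiting TORC1 makes cells behave as though they were starved, which explains both changes.

- The vacuoles enlarge because their lobes tend to fuse into one round compartment, while autophagy delivers extra membrane and cargo.
- Unbudded cells accumulate because those already dividing finish their cycle and then pause in G1.

Methods often leave these effects out because they are so familiar, and they are a useful sign that your drug is active. With fewer than 3% of cells taking up propidium iodide, there is no sign of meaningful cell death. The changes are also the same in wild type and both mutants, so they are unlikely to bias the comparison between strains. Since the puncta are easy to count and three repeats agree, I would not change the dose or timing, or add any controls.

Keep the same counting rule for every sample, particularly whether a mother and its bud count as one cell, because the DMSO sample has more budded cells. When you make the figure, show a brightfield or DIC image beside the fluorescence so that readers can see the vacuoles, and use the three repeats as your sample size for statistics.

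For the write-up, one sentence will cover it: "Rapamycin treatment for three hours produced the expected vacuolar enlargement and accumulation of unbudded cells in all strains, with fewer than 3% of cells staining with propidium iodide."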